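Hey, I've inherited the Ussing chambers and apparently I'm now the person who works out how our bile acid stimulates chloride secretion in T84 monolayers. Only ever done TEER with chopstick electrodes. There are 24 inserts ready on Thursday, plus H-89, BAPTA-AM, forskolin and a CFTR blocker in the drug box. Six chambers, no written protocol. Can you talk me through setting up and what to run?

Start with a practice run on blank inserts before Thursday. Use bicarbonate Ringer with 10 mM glucose at 37°C, gassed with 95% O2/5% CO2, in equal volumes on both sides. Clear bubbles from the agar bridges, zero the electrode offset and compensate for fluid resistance. On the day, choose monolayers around 1,000 Ω·cm² or higher, clamp to 0 mV and let short-circuit current settle for 20 minutes, pulsing periodically to track resistance.

You have four runs of six. Use the first to compare apical and basolateral bile acid, three inserts each, stepping from about 50 to 500 µM. Choose a dose that raises current without collapsing resistance.

In each remaining run, include two bile acid controls, one vehicle alone, and one each with bile acid after H-89 (10 to 20 µM), BAPTA-AM (20 to 50 µM) or CFTR blocker (10 to 20 µM apically if CFTRinh-172). Pretreat for 30 to 45 minutes, match DMSO and rotate chambers. Finish with 10 µM forskolin to check viability and confirm that H-89 and the blocker worked.

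Compare current changes in µA/cm². Inhibition suggests PKA, calcium or CFTR involvement, respectively, though H-89 isn't very selective. Borrow carbachol (100 µM, basolateral, before forskolin) to verify BAPTA loading, and repeat on two more passages.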